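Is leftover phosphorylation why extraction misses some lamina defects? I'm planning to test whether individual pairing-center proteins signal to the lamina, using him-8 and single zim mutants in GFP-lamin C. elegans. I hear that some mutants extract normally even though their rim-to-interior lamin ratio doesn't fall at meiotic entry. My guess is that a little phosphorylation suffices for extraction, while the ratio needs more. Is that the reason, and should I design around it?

Design around it, yes. In worm gonads, lamin with alanine at Ser32 and Ser403 behaves exactly as you describe. There is also a plk-2 mutant in which most lamin extracts while the fall is much reduced.

Residual phosphorylation is the probable reason that extraction persists. Your idea of two thresholds goes beyond the evidence, though, because the readouts might depend on different sites. Don't use the ratio as a gauge of how much phosphate is left.

You can test your mutants without settling the mechanism. Collect single confocal planes from around five unextracted gonads per genotype, including identically tagged wild type. On coded images, divide background-subtracted rim signal by background-subtracted interior signal. Summarize each gonad as its average transition-zone ratio over its average mitotic ratio. Once you have confirmed the wild-type fall, compare each mutant against wild type, with gonads as your sample size, and image more where estimates are imprecise.

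Make that a main readout for him-8 and every zim strain, and use extraction to help grade whatever defects turn up.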